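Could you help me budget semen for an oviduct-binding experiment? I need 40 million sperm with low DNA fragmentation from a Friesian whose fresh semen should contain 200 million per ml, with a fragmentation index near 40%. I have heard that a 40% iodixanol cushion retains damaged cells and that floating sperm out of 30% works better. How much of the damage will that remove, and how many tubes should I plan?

A high index after cushioning arises because fragmented sperm float on 40% alongside intact ones. In 30%, most damaged cells sink while good ones rise. Expect an index near 5%, but with semen this fragmented, only about a fifth of the sperm back.

Mix gel-free semen 1:1 with warm extender, then 1:1 with 60% iodixanol. Sandwich 2 ml between 2 ml each of 40% below and 20% above. Spin at 1,000 × g for 20 minutes and harvest the 20%/30% interface.

Each tube takes 100 million sperm and returns roughly 20 million, so prepare three to leave a margin.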